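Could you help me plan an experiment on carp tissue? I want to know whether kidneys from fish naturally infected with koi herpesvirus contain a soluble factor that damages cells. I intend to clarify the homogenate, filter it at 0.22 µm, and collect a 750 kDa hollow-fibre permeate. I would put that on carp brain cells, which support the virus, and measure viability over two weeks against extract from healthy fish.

A quick result could attribute to a soluble factor damage that is really an infection, and the healthy-fish control would not reveal the mistake. In oyster homogenate, some 5% of OsHV-1 genomes get through 750 kDa fibres, and that fraction kills injected susceptible oysters. If a spread of pore sizes around the nominal cutoff is responsible, even an intact module would pass some virus. Your virus and cartridge need their own measurement, so I suggest this plan.

1. Put a 500 kDa module after the 750 kDa one. This sequence makes oyster material nonlethal, with little or no qPCR signal, and so is a reasonable bet for carp. I would hesitate to drop the first stage, as the second would then take the whole viral load.

2. Run about 10 ml of your clarified homogenate at full strength. A diluted pilot could look clean when the real preparation is infectious.

3. Return the fractions to their initial volume and quantify viral genomes in feed, retentate and permeate by qPCR.

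4. Multiply the permeate concentration by the volume added to each well. Look at that dose as well as the percentage removed, since a twentyfold cut from four million still leaves two hundred thousand.

5. Test infectivity, which matters most. In place of the injections used for oysters, inoculate susceptible carp cells with permeate, feed or plain medium. Follow cell damage and viral DNA over time, including in wells that look healthy, and confirm that the feed infects. Rising viral DNA distinguishes infection from simple toxicity.

6. If you also want retentate for diagnostic work, select that membrane on recovery. For OsHV-1, both 500 and 750 kDa serve.

Handle the permeate as infectious meanwhile, and begin the viability comparison only once step 5 shows no infection from it.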